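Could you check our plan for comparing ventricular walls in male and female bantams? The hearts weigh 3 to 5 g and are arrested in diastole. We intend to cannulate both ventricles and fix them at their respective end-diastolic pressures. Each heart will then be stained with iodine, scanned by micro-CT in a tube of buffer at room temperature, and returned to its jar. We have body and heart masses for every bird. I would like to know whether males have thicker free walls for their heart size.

Go ahead with the physiological pressures you have chosen. A deliberately small fill is needed when hearts are frozen with watery embedding medium inside, because the thin right wall can rupture, probably as the medium expands. Your hearts stay unfrozen from dissection to scanning, so ordinary pressure fixation is appropriate.

1. Rinse out the blood, trim every heart in the same way, and secure the cannulas.

2. Set each reservoir to the intended pressure for its ventricle, measuring the fluid height from the level of the heart. Use the same settings for both sexes.

3. Clear air from the lines, check for leaks, and maintain pressure until the walls are fixed. If a chamber sags, inspect the cannula and ties, since lost pressure makes the wall look thicker.

4. Keep fixation time, iodine concentration and staining time constant. These treatments can shrink tissue, so include males and females in every batch.

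5. Scan with a calibrated voxel size small enough to place several voxels across the right free wall. Apply one rule for identifying tissue edges throughout.

6. Align each reconstruction on the heart's long axis before generating transverse slices. An oblique plane exaggerates thickness.

7. Choose matching levels in every heart, such as the most apical slice that still shows the muscular right atrioventricular valve and another 500 micrometres toward the base.

8. With the bird's sex concealed, average ten measurements spread along each free wall in each slice.

9. Divide each mean by the slice's equivalent diameter, 2 × √(A/π), where A is its total area. Average the two levels to obtain one value per ventricle per bird.

Report the difference between sexes with a confidence interval, and state your fixation pressures. The values describe fixed hearts under a standard load and need not match the dimensions in a living bantam.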